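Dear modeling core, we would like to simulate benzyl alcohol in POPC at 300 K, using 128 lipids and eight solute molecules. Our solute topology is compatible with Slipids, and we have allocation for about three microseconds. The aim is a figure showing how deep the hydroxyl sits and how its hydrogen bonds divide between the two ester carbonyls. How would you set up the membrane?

Dear colleagues, your figure depends on the geometry of one small part of the lipid. Tuning a model to fit one segment can spoil the adjoining one, so a release can be improved for its own purpose and worse for yours.

Here the tuned segment is the headgroup with glycerol, and your carbonyls adjoin it. If they are wrongly level, the hydroxyl could appear to have no preference when it has one.

The 2020 Slipids update does level them in POPC, probably by changing backbone conformations. Despite better headgroup order and unchanged area per lipid, it has about four times the sn-1 order error, with false splitting at C2 and C3.

We would therefore start from the original parameters, and first run both versions without solute, with 1.4 nm cutoffs. We will compare each chain's order with NMR, look for hydrogens on one upper sn-1 carbon differing by over 0.02, and require the sn-1 ester to lie deeper than sn-2 beyond block-averaged uncertainty, as expected on structural grounds. Since the effect on solutes is untested, please reserve time to repeat the key hydrogen-bond run with both.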